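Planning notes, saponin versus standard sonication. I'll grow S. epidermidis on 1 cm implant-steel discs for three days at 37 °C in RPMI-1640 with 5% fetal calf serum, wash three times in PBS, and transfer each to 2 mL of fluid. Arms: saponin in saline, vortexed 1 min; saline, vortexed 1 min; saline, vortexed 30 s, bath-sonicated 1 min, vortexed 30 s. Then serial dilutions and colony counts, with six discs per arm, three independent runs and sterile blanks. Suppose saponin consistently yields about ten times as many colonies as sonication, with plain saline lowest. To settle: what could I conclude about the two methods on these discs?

Sonication was developed for biofilm on hard surfaces such as explanted prostheses. It relies on a rigid substrate, liquid that carries the ultrasound to it, and bacteria that survive the treatment. Your discs have these properties: steel is a typical implant surface, the discs are submerged, and staphylococci tolerate brief bath sonication well.

I did wonder whether one minute is too short. Some protocols use five, but a minute between two vortex steps is an established version, and a small, exposed disc is an easy target. For duration alone to explain your gap, that minute would have to recover only about a tenth of what a longer exposure would. Detachment tends to be fastest at the start, and sonication beating plain saline would suggest that the bath is working. Extra minutes might narrow the difference, but I wouldn't expect them to erase it.

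The other consideration is that S. epidermidis comes off in clumps, each of which gives one colony. Saponin could raise the count by breaking up clumps as well as by detaching more cells, and that contribution could be severalfold. This matters if you claim that it leaves the steel cleaner, but either action improves the colony yield you are comparing. Growth on saponin cannot plausibly contribute, because a tenfold rise needs more than three doublings, which would take hours.

You could conclude that saponin with vortexing recovers about ten times as many colony-forming units as this standard sonication protocol from three-day biofilms of your strain on steel. The saline arm, with the same total vortexing, shows that the gain comes from the saponin. Report the bath frequency, power and tube type, and describe the result as better culturable recovery. A claim about the fraction of biofilm removed would need a look at what remains on the discs, and diagnostic superiority would need clinical implants.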